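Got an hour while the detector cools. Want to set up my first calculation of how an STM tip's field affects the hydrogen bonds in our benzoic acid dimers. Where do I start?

Start with one isolated cyclic dimer in a uniform field, leaving out the tip and surface. In an hour you can reasonably get the zero-field optimization going and the field series queued.

Build the planar dimer in Avogadro, preoptimize with GFN2-xTB if you have it, and use whichever DFT package your group already runs. B3LYP-D3(BJ)/def2-SVP is fine for a first look. Expect two equal oxygen to oxygen distances of roughly 2.6 Å. Put the long axis along x and the surface normal along z, and turn off symmetry and automatic reorientation.

Estimate the field as bias divided by gap, so 1 V across 5 to 10 Å gives 0.1 to 0.2 V/Å. One atomic unit is 51.4 V/Å, making 0, 0.002, 0.004 and 0.008 atomic units a sensible series. If your dimers lie flat, z represents the field directly under the tip, and x probes the smaller lateral component when the tip is off to one side.

Run single points first, because a freely optimized dimer can rotate to align with the field. At each field, subtract the energies of both monomers, calculated in that same field and orientation with counterpoise correction. Then queue optimizations with the orientation constrained, checking that your code supports gradients in a field.

Expect little change from the perpendicular field. Along the long axis, one hydrogen bond should tighten while the other loosens, since they point in opposite directions. Track the two distances separately, because the total binding energy can hide the effect almost completely.

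For numbers you want to quote, repeat with def2-TZVPD, which describes polarization better. Move to a periodic slab if you need to explain a dependence on bias polarity, since a flat, isolated dimer responds identically to both signs. You'll also need the surface if the acid deprotonates, as it readily does on copper.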